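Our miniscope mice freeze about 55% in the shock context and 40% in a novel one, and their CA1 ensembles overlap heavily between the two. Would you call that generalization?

Probably partial generalization, provided 40% is well above what those mice would do without conditioning. Naive mice usually freeze under about 10%, but a miniscope can add immobility, so check their pre-shock baseline with the scope on. Also look for mice resting the scope on the floor or wall, which can pass for freezing even by eye. If that's common, measure freezing in a separate cohort without scopes. With normal posture, a consistent 15 point difference within animals would mean they also discriminate.

I'd be more cautious about the overlap, and check three things:

1. Compare it with chance. If 70% of registered cells are active in each session, about 49% will be active in both by chance alone. Two visits to the same context give you a practical ceiling.
2. Look for remapping. The same cells can carry different maps, so compare place fields or population vectors during movement, matched for speed. Shared freezing can itself make activity look similar.
3. See whether similarity tracks each mouse's discrimination index, (shock minus novel)/(shock plus novel). Your group means give about 0.16.

Next time, record both contexts before conditioning, counterbalance test order and include unshocked mice wearing scopes. Pre-exposure can sharpen discrimination, so keep a third context if you need true novelty. For better separation, change the floor, odor and transport routine, then try fewer or weaker shocks.

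For now, if baseline and posture look normal, I'd write "partial behavioral generalization" and report the overlap separately.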